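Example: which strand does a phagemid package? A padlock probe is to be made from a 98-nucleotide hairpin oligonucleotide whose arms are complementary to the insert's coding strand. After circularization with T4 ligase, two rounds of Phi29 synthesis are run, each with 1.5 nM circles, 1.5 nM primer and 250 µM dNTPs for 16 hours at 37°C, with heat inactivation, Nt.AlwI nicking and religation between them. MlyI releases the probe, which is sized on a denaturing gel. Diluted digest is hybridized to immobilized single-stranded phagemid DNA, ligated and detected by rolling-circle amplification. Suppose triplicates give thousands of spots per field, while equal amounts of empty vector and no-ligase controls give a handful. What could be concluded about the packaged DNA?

The packaged DNA contains the insert's coding strand.

The reasoning depends on the polarity of the finished probe, since each round of Phi29 synthesis makes the complement of its template. The starting circle has arms complementary to the coding strand. The first round produces tandem copies of the opposite sequence, which are nicked into monomers and ligated into new circles. The second round copies those circles and restores the original sequence. The probe released by MlyI therefore has arms complementary to the coding strand, just as designed.

Could first-round material carried into the digest be detecting the other strand instead? Only 1.5 nM of those circles enters the second reaction, which has enough nucleotide for roughly thousands of copies of each. Even at a fraction of that yield, the intended probe greatly outnumbers them. The carried-over circles are also already closed and need no further ligation, so any spots they produced directly would appear in the no-ligase control, which is nearly blank.

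The controls support the rest of the interpretation. The handful of spots with empty vector shows that the signal needs the insert, and the handful without ligase shows that it needs probe closure. Thousands of spots in triplicate therefore mean that the arms annealed side by side on their target and were joined. The phagemid's origin is oriented so that the coding strand is packaged.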